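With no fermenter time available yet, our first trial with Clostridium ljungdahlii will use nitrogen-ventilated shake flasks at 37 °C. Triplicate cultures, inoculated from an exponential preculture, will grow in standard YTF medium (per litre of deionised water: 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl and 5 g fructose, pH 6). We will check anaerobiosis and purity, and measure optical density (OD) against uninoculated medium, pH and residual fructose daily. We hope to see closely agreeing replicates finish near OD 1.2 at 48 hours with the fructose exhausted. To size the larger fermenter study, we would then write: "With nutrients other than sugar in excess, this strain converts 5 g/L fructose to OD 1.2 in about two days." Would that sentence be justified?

The sentence asserts that fructose accounts for the growth and that nothing else was in short supply. Purity and anaerobiosis checks exclude obvious culture failures, the blank corrects for medium colour, and pH readings will reveal serious acidification. Agreement between replicates, however, cannot exclude a shortage shared by every flask.

Fructose exhaustion might seem to settle the matter, but an acetogen can consume its sugar at different yields. C. ljungdahlii gains additional energy by using electrons from glycolysis to reduce CO2 through the Wood–Ljungdahl pathway. If that pathway is restricted, electrons can go to ethanol instead, and the fructose may still disappear while growth is slower or poorer. Nitrogen ventilation could contribute by stripping CO2, so the result is specific to that gas regime.

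The pathway also depends heavily on iron–sulfur proteins and other metalloenzymes. The recipe contains no added trace metals and uses deionised water, leaving yeast extract and tryptone as the effective metal supply. At a few tens of micrograms of iron per gram, their combined 26 g would provide roughly 0.5–1 mg/L. An OD of 1.2 represents perhaps 0.4 g/L of dry cells, which at an assumed 0.5–2 mg of iron per gram would need 0.2–0.8 mg/L. These rough ranges overlap. Moreover, cysteine, added as a reductant, binds metals and can release sulfide that precipitates them. Iron excess therefore cannot be assumed, despite the richness of the medium.

Yeast extract and tryptone also supply fermentable substrates, so some growth may occur without fructose. An uninoculated blank cannot measure that contribution.

Both uncertainties affect sizing. Metal shortage could understate the attainable rate and yield and prevent growth from scaling with added sugar, while growth on the complex ingredients would inflate the apparent yield on fructose. Neither has been demonstrated, but the hoped-for result is compatible with both.

The sentence would therefore not be justified. The trial should include parallel flasks supplemented with ferrous iron and trace metals, plus inoculated fructose-free flasks. If supplementation improves rate or yield, sizing should start from the supplemented cultures, allowing for sugar-free growth. Until then, the result should be reported only as growth in standard YTF under nitrogen, without claiming nutrient excess.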